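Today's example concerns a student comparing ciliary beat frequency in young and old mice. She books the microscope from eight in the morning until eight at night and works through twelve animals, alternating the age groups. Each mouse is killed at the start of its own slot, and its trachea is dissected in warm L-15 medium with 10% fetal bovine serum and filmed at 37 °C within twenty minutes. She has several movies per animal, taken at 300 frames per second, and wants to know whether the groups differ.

Does a twelve-hour day call for special handling? It would if the tissue spent those hours in a dish. Excised mouse trachea slows in salts alone. A bath of 150 mM NaCl, 4.15 mM KCl and 10 mM glucose keeps it beating for twelve hours, but frequency then climbs by roughly a third. It also climbs in rich medium. Anyone holding tissue that long needs untreated pieces from the same animal, measured at matching times.

Now look at when her mice are killed. Every trachea is filmed within twenty minutes of dissection, so the evening sample is as fresh as the morning one. There are no hours in the bath over which drift could develop, and her warm medium is entirely suitable.

She should therefore go ahead with the ordinary analysis. She calculates frequency from each movie, averages the movies to get one value per mouse, and compares the age groups, reporting the difference with its confidence interval. She has no reason to change the medium or correct for holding time.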